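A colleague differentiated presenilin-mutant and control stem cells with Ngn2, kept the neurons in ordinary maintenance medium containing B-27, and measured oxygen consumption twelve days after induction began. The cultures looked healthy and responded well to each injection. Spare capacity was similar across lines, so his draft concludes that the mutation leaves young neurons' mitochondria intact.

Respiration traces arise from genotype, culture history and neuronal age acting together. These cells were fed catalase, superoxide dismutase, glutathione and vitamin E in their B-27, which probably cushioned the stress that sets mutants apart. They were also measured early. His result is therefore inconclusive.

He should repeat the work with every line switched to 2% B-27 minus antioxidants on day 5, renew the medium every three days, and designate this the principal comparison. Readings belong on both day 12 and day 20. Even after the switch, neurons made with Ngn2 alone may show no loss until day 20, although co-expression of miR-9/9* and miR-124 can expose it by day 12. The endpoint is maximal over basal respiration, each corrected for non-mitochondrial oxygen use.

The supporting evidence is limited and labs disagree, so he should verify the medium effect in otherwise identical complete-B-27 cultures. Counting nuclei and staining for maturation will help exclude cell loss or slow differentiation. Any remaining deficit should be presented as a vulnerability that appears when antioxidant support is lowered.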